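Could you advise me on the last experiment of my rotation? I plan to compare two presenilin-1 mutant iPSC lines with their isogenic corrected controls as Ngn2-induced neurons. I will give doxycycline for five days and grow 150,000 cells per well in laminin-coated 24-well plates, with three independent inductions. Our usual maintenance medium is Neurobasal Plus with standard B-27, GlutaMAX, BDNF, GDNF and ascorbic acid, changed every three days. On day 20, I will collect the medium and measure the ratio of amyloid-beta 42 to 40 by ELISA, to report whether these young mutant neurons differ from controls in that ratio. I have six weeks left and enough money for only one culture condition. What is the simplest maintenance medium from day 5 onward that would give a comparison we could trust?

The simplest option is the medium we already use, so let's see whether anything about this measurement rules it out. Neurobasal and B-27 were designed to keep neurons alive, and we should ask whether that protection could hide the phenotype.

The antioxidants in B-27, along with the ascorbate and neurotrophins, would matter if we were measuring oxidative stress or cell death. Here, though, we are measuring how gamma-secretase trims its substrate, and presenilin-1 is its catalytic subunit. We shouldn't need to stress the cells to reveal that defect.

We might also consider BrainPhys, since Neurobasal formulations are less suited to physiological firing and activity affects amyloid secretion. But that mainly changes the output of both peptides together, which largely cancels in the ratio, as do modest differences in cell number. Likewise, day 20 would be early for plaques or tau pathology, but young Ngn2 neurons already express APP and active gamma-secretase.

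Could the medium distort the assay? We have no serum to contribute appreciable amyloid. Insulin may affect peptide clearance and albumin may affect recovery, but mutants and their isogenic controls share both, so these are unlikely to create or erase a clear genotype difference.

What we can't settle from the design is whether 150,000 young neurons will release enough amyloid-beta 42, the scarcer peptide, for our particular ELISA. That risk depends mostly on volume, collection time and kit sensitivity, and gives us no reason to reformulate.

So we should keep Neurobasal Plus with standard B-27, GlutaMAX, BDNF, GDNF and ascorbic acid, changed every three days. I expect a higher ratio in each mutant than in its corrected control, assuming these are typical pathogenic variants. I am confident about the medium, but less sure that three inductions will resolve a mild allele.

Our one precaution should be to run spent medium from the first induction around day 14 beside unused medium, confirming that amyloid-beta 42 is quantifiable above background while we can still reduce the volume for the day 17 to 20 collection.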